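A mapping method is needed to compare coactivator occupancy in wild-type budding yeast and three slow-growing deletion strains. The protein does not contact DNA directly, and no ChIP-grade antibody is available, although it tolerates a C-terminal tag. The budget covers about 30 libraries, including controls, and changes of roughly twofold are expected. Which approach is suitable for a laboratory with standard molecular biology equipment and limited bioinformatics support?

ChEC-seq with a C-terminal MNase tag is the best fit, since it needs no antibody, crosslinking or sonication and can detect indirectly bound proteins.

- Use 24 libraries for triplicates of the fusion and free MNase in all four backgrounds, because deletions can alter accessibility. Express nuclear free MNase from the coactivator's promoter.
- Keep six for a pilot, sampling the wild-type fusion and control at about 1, 5 and 10 minutes.
- Harvest at matched mid-log density, check fusion and free MNase levels by western, and add fixed spike-in DNA per cell to detect global changes.
- Collect around 5 million read pairs each, then run Bowtie2, deepTools and DESeq2 in Galaxy. If free MNase differs between strains, dividing by it can mimic binding changes. Instead, divide upstream signal by signal at unbound transcription end sites within each library, scoring the control separately.

Interpret stress and ribosomal genes cautiously, since slow growth alone affects them. If the pilot resembles free MNase, switch to FLAG-tag ChIP-seq with dual crosslinking and spike-in chromatin.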